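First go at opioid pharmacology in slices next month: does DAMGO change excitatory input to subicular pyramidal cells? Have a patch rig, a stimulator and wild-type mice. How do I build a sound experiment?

I would record electrically evoked EPSCs and wash on 1 µM DAMGO, using each cell as its own control. The essential precaution is to block inhibition, because mu receptors strongly suppress GABA release and disinhibition can masquerade as increased excitation.

Cut 300 to 350 µm horizontal slices and record at about 32°C in 100 µM picrotoxin and 1 to 2 µM CGP55845. Stimulate the alveus or oriens of distal CA1, and cut away CA3 to limit epileptiform activity. If polysynaptic responses persist, raise calcium and magnesium to 4 mM each. Hold at −70 mV with a caesium internal containing 5 mM QX-314, which minimises postsynaptic potassium currents. Potassium gluconate without QX-314 is better if you want to distinguish bursting from regular firing cells. Either way, note each cell's position along the proximodistal axis.

Add 100 µM spermine to the internal. In CA1, polyamine washout can unblock calcium-permeable AMPA receptors even at −70 mV, enlarging EPSCs and masking enhancement. Subiculum may differ, so track amplitude from break-in.

Deliver paired pulses 50 ms apart every 20 seconds, aiming for 100 to 300 pA. Collect ten minutes of stable baseline, apply DAMGO for ten, then add 1 µM CTAP to test reversal, since washout can be slow. Interleave vehicle recordings to measure drift, and pretreat a few slices with CTAP to confirm specificity. Use one cell per slice, and exclude it if series resistance changes by more than 20%.

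Start with about 10 to 12 cells per condition from at least five mice. Compare the last three minutes of DAMGO with baseline, accounting for mouse in the analysis. A smaller EPSC with a higher paired-pulse ratio suggests reduced release. A larger one with an unchanged ratio suggests postsynaptic enhancement. That is disputed for mu agonists, so check with field recordings, which preserve native polyamines, with and without picrotoxin. An increase that picrotoxin abolishes suggests disinhibition. Miniature EPSCs in TTX are a useful follow-up, although they sample all inputs.

Freeze single-use aliquots of 1 mM DAMGO in water, and spend your first day testing them on evoked IPSCs in CA1, with NBQX and APV replacing picrotoxin. These should clearly shrink, which makes a negative EPSC result more believable.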